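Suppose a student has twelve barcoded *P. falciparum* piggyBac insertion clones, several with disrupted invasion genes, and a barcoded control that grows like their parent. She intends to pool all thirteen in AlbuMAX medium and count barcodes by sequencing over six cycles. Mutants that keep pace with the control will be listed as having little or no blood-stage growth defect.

**1. Which change would most improve her screen?**

She should grow the pool in human serum alongside the AlbuMAX pool. The cost of losing a gene can depend heavily on the supplement. A mutant can look almost normal in AlbuMAX while its ratio to wild type drops by nearly half per cycle in serum. Other fitness differences emerge only in AlbuMAX, so she needs both.

**2. How should she produce the counts?**

She starts with RPMI 1640 containing 25 mM HEPES, 2 mM L-glutamine and 50 µM hypoxanthine. One arm receives 0.5% AlbuMAX II and the other receives 10% O+ serum, not heat-inactivated. Ideally, a third receives equal parts of the two media. The lots and O+ red cells stay fixed.

Each clone first spends about two cycles by itself in each medium. She then pools equal numbers of synchronized rings into duplicate 5 mL wells at 5% hematocrit and 1% parasitemia. She changes medium daily and cuts back to 1% on alternate cycles. She takes DNA at pooling and after cycles 2, 4 and 6, and sequences known DNA mixtures to calibrate the counts.

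**3. How does she decide which mutants belong on her list?**

For each mutant, she calculates p = m/(m + c), where m and c are the calibrated mutant and control counts. She regresses ln[p/(1−p)], which equals ln(m/c), on elapsed 48-hour cycles. The negative slope is the cost, and she obtains one for each medium.

A disagreement between media might come from a clone's culture history or inserted DNA instead of the lost gene. She should confirm it with a second serum lot and an independent or complemented mutant, and report both costs. A mutant goes on her list only when its cost is close to zero, with narrow errors, in both media.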